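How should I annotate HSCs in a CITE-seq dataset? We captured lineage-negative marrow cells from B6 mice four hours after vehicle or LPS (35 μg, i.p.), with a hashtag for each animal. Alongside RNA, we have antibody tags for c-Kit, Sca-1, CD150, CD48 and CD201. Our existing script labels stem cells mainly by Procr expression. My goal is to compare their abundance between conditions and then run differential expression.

Label HSCs by antibody tags as c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, using shared thresholds, and analyze Procr and its protein, CD201, as responses within that set. Both fall strongly four hours into an LPS challenge, whereas conventionally defined HSC numbers persist. Your script would mistake reduced expression for missing cells and exclude responders from differential expression. Switching to the CD201 tag would do the same.

The stability of the other markers has had little testing, so compare their distributions across hashtags. Absolute abundance also requires each animal's lineage-negative cell count.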